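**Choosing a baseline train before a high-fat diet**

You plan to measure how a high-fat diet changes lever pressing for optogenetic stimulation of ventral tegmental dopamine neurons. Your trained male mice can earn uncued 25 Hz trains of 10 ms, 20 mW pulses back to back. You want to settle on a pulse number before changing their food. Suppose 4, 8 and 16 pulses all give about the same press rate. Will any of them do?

**Explanation:** Matching rates on this schedule do not make the trains interchangeable. The mice are probably near their top pressing speed. When each train is followed by a 1 s lockout, 16 pulses still sustain high pressing, 8 sustain an intermediate rate and 4 fall to floor.

**Fix:** From stable responding, add 1 s after train offset during which presses earn nothing. Measure press rate outside stimulation, since the schedule limits the number of trains delivered.

**Verification:** Labs do not all get the same schedule effects. While the mice are still on chow, run each with 4 and 16 pulses, with and without the lockout, in counterbalanced order. If the lengths move apart at 1 s, back-to-back delivery was obscuring a difference. Try random ratios averaging 5–10 presses as well. They distinguish frequencies in rats, although their use for train length isn't established.

**Next step:** Record all three lengths at about 1 s, adjusted from that pilot, and hold the schedule constant when the diet begins.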